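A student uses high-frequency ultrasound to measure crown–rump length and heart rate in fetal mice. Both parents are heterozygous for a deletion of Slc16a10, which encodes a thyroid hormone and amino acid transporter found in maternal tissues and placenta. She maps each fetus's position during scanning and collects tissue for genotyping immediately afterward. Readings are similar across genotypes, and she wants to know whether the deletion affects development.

A hasty report of "no effect" would mistake similar siblings for normal ones.

**1. What could the scans miss?** The mutant mother or neighboring placentas could alter hormone exposure and delay every fetus, including wild types.

**2. What should she add?** She should scan concurrent intercross and wild-type × wild-type pregnancies, matching colony, maternal age, parity and gestational day.

**3. Which comparisons settle it?** Nulls versus wild-type siblings tests fetal genotype. Those siblings versus offspring of wild-type parents tests whether a shared effect exists, with mothers as replicates. Summing both differences gives the overall change.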